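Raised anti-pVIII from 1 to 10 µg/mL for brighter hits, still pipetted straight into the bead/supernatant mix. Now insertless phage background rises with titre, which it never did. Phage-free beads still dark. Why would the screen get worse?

My best bet is that the extra antibody is revealing phage that always stuck nonspecifically. Each virion carries about 2,700 copies of pVIII, insert or not, so at 1 µg/mL free phage probably soaked up much of the antibody and carried it away in the wash. Higher titres meant more stuck phage but less label on each, keeping background flat. Ten times more antibody could overwhelm that competition, though the mechanism is unproven. Your dark phage-free beads argue against the antibody binding the beads directly.

These are the causes to consider, likeliest first:

1. You have lost that helpful competition. Return to 1 µg/mL, still added directly. If background lingers, block beads and supernatants separately for 30 minutes with 1% casein or 2% BSA, and try diluting the supernatants five- to tenfold.
2. Antibody is cross-linking free phage into clumps that stick to the beads. In that case, bind the phage first, wash three times in PBS with 0.05% Tween-20, then stain for 30 to 45 minutes and wash twice.
3. The antibody stock contains aggregates that bridge phage, and you are adding ten times more. Spin it at about 15,000 g for ten minutes and pipette from the top.

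To tell them apart, run three tenfold dilutions of insertless phage at both antibody concentrations, with and without washing before staining. Include a known binder, phage-free beads and an unwashed set with spun antibody. If washing first makes background rise with titre even at 1 µg/mL, competition was probably hiding sticky phage. If it removes the background while the binder stays bright, suspect complexes forming in solution, and if spinning alone cures it, blame the stock. If you read by flow, check your existing files first, since a ragged bright tail, higher side scatter and more doublets suggest clumping.

For the next screen, I would add 1 µg/mL directly and wash only afterwards. Flat background matters more than brightness when one cutoff must serve all titres. If you need more signal, use a brighter label, such as PE, or try 3 µg/mL and recheck the insertless series.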